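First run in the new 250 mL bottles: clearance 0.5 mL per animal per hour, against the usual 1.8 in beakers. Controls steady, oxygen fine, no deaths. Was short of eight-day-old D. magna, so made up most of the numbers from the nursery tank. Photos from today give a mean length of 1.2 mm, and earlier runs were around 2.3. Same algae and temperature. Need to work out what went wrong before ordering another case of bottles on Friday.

The small animals are almost certainly the explanation. Clearance scales roughly with length squared, and (1.2/2.3)² × 1.8 gives 0.49 mL per animal per hour, essentially what I measured. A cubic relationship would predict only about 0.26, so nothing here suggests that the bottles suppress feeding. Still, I changed animals and vessels together, so one direct comparison before Friday is worthwhile.

1. I'll pick a single size class and randomise it between bottles and beakers. Nursery animals will do if eight-day-olds are still short, provided I sieve or sort them to a narrow range.
2. I'll set up five or six of each vessel, plus three animal-free controls of each, with the same algal suspension, volume per animal, temperature and lighting. Each vessel gets the mixing routine I intend to use with it.
3. I'll aim for a 20 to 30% fall in algae so that counting noise doesn't swamp the result. At 0.5 mL per hour, 25 juveniles in 250 mL should remove about 26% in six hours.
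4. I'll photograph the animals afterwards and calculate clearance per vessel, also dividing by mean squared length if sizes differ. That means squaring each length before averaging, which matters with mixed ages.

If bottles and beakers agree, at around 0.5 for juveniles, I can order the case. If the bottles are clearly lower, I'll check for settling algae and animals caught at bubbles or the surface, then retry with the bottles completely full and turning at about 1 rpm. If the gap persists, I'll stay with beakers or try bottles matching their ratio of water depth to diameter, since deeper, narrower water can itself slow swimming and grazing. Should there be no time for the comparison, the size calculation is convincing enough to order anyway.

Today's result stays in the records as a mostly juvenile run, separate from the eight-day-old data. To avoid running short again, I'll collect neonates under 24 hours old eight days before each run, rear about half as many again as I need, and measure ten before starting.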